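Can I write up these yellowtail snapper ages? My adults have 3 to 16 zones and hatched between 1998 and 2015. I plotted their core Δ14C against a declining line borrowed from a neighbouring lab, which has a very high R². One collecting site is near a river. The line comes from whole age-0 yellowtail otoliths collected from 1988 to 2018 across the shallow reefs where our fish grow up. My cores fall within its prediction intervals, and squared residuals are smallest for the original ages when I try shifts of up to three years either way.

Yes, go ahead and report that the radiocarbon supports your ages.

Borrowing a line causes trouble when its material records a different level from local fish. A single coral colony, for instance, can read high despite a tight fit or a river nearby. Cores that agree with it have then been assigned birth years that are too late, and you need known-age otoliths to reveal the gap.

Your line already consists of known-age otoliths. They come from the same species on the same nursery reefs, and they cover all your hatch years. Whatever the river contributes to those reefs is part of what those juveniles recorded. You have no offset to correct and no reason to mill a second reference series.

In the paper, describe where the reference came from and show the cores against its 95% prediction intervals. Give the sum of squared residuals for all seven age shifts. If a neighbouring shift nearly ties with zero, say that a one-year bias remains possible. Limit the conclusion to the ages you sampled, 3 to 16 years.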